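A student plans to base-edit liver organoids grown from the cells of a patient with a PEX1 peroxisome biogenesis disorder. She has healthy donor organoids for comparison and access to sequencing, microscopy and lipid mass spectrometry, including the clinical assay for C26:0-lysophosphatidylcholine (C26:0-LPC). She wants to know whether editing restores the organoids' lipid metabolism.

**What would most people try first, and why might it fall short?**

They would look for a drop in C26:0-LPC. Yet in Pex1-G844D mice edited at birth, that marker remains at untreated levels in liver and plasma for months, while total liver C26:0 and histology nearly normalize. Whether human organoids do likewise is an open question.

**How should she test it?**

She should grow edited, vehicle-treated and healthy organoids for the same time in identical medium, supplying equal phytanic acid. From each culture, she should measure allele correction, fat staining, total cellular C26:0, phytanic acid and C26:0-LPC. She can then see how far each disease readout moves from the vehicle value toward the healthy one.

**What should she decide from the outcome?**

If nothing recovers, the test is inconclusive, and she should investigate delivery, editing and timing. If everything recovers, C26:0-LPC can serve as her response marker. If it alone stays high, the comparison exposes a disagreement without explaining it. She should then report that elevation and judge rescue by the other measurements.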